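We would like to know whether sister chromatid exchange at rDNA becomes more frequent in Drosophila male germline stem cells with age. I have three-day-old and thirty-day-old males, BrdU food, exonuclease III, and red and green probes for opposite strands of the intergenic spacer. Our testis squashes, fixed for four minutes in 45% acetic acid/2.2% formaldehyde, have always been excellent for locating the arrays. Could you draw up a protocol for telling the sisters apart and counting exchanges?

The colors you will score arise because, after one S phase in BrdU, each sister has one old strand and one substituted strand. Hoechst and UV nick the substituted strand, exonuclease removes it, and a probe binds the survivor. This technique, CO-FISH, works only if nothing else exposes a target.

Your fixative can break that rule. Four minutes in 45% acetic acid can produce BrdU-independent signal, probably because acid damage lets the enzyme digest either strand. Color on the wrong sister could then imitate or hide an exchange.

**Switch to 13% acetic acid/4% formaldehyde.** Mix 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. Add 1 mM EDTA to your solutions, leaving it out of step 6.

1. Feed BrdU for 16–18 hours, assuming a cycle of about 12 hours. Older cells may cycle differently. Keep unlabeled males of both ages.
2. Swell testes for 5–10 minutes in 0.5% sodium citrate, then give them 4–5 minutes in the new fixative.
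3. Squash, freeze in liquid nitrogen, lift the coverslip, dehydrate in ethanol and dry.
4. Rehydrate, apply RNase A (15 minutes, 37°C), postfix in 4% formaldehyde/PBS, dehydrate and dry.
5. Stain with Hoechst 33258 (0.5 µg/mL, 15 minutes) and irradiate (365 nm, 5,400 J/m²).
6. Rinse, then digest with exonuclease III (3 U/µL, 15 minutes, 37°C).
7. Wash, soak in 50% formamide/2× SSC (10 minutes, room temperature), and dehydrate in cold ethanol.
8. Denature the probes alone, chill them, and hybridize (16 hours, 37°C). Wash and mount.

Inspect the fully processed unlabeled testes first. They should be essentially blank. The artifact has not been quantified and 13% is simply a working value, so if signal persists, try less acid while keeping spreads readable. Then score exchanges as departures from red on one sister and green on the other.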